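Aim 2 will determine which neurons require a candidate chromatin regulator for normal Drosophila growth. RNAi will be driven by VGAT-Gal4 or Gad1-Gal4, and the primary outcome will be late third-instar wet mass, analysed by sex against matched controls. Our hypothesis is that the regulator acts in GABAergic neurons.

Convention treats agreement between these drivers as confirmation, yet their characterised third-instar patterns differ and are only partly GABA-positive. Only VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs).

Regardless of insulin readouts, we will therefore analyse Ilp2-Gal4 knockdown with and without IPC protection by Ilp2-lexA::VP16 and lexAOP-Gal80, verified by staining the regulator. We will also test whether protection rescues VGAT-Gal4 knockdown, provided our line labels IPCs. Rescue, judged against no-RNAi and no-LexA controls, will implicate IPCs for that driver alone.

Requirements will be reported by driver name unless the GABA-positive subset proves responsible.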